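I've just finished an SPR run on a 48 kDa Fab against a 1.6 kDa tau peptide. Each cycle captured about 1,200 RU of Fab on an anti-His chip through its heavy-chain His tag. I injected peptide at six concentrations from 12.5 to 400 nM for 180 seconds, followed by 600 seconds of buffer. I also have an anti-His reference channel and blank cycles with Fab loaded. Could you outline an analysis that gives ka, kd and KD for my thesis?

Let the shape of the curves decide the fit. With capture through one His tag, antigen binding can apparently knock extra Fab off the chip. Your blanks never see peptide, so they cannot subtract this loss. Your maximum peptide response is about 40 RU, and shedding only 1% of the Fab costs 12 RU. A global 1:1 fit would tend to read that as faster dissociation, while the early plateau would bias ka.

1. Subtract the reference and the Fab-loaded blanks. Look for curves that peak and sink during injection, or finish under baseline, especially toward 400 nM. Check that peptide is not binding the reference. If there is no distortion, fit globally as usual.
2. If there is distortion and the reference is clean, export the curves and treat each phase on its own. Keep association only up to the plateau, discarding the downturn.
3. Fit those segments to R = Req × (1 − exp(−kobs × t)).
4. Fit kobs = ka × C + intercept, with C in molar units, to get ka.
5. Reset time to zero at 180 seconds and fit dissociation to R = A × exp(−kd × t) + offset. Permit a negative offset, since missing Fab lowers the baseline.
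6. Compute KD = kd/ka. If the rates are too quick to resolve, fit the pre-downturn plateaus to Req = Rmax × C/(KD + C) and give only KD.
7. Verify that the kobs plot is straight, its intercept agrees with kd, and kd does not increase with concentration. Refit with different windows and without 400 nM.

The cause of the release is not established, and these fits may leave some bias. If the estimates wander or the residuals bend, repeat with biotinylated Fab. In your thesis, list every exclusion and state the antibody format and capture method, as both can affect affinity. If later assays will use full-length IgG, measure that too.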